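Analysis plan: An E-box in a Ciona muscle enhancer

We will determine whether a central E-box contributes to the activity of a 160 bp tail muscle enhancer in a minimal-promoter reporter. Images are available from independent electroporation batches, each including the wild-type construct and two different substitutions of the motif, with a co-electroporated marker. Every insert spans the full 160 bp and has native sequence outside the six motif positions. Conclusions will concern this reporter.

We will compare each mutant directly with wild type. Additional flank experiments would be needed if we were using an isolated core to argue that the surrounding sequence was dispensable, because a core that survives trimming can be inactive between substituted flanks. All our inserts retain their native flanks and spacing, so that concern does not apply.

A scorer unaware of construct identity will examine normally developed, marker-positive embryos and record tail muscle expression, its intensity and any signal elsewhere. For each construct in each batch, we will divide the number of embryos with muscle expression by the number scored. We will subtract the matching wild-type fraction from each mutant fraction, then report the mean difference and its 95% confidence interval, treating batches as the replicates. Intensity and expression outside muscle will be summarized separately.

If both substitutions reduce activity, we will conclude that the motif contributes within the 160 bp reporter. If both abolish it, we will call the motif necessary in that context.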